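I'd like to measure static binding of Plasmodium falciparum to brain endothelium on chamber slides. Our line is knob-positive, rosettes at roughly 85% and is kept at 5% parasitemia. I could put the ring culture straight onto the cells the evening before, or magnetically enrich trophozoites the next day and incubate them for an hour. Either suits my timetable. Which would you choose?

The question is what your cells will be stuck to when they reach the monolayer. A site that is covered gives little signal, however abundant it is. You see this on blots, where an oxidized protein can be present yet scarcely detected, probably because a reversible change conceals the patch its antibody recognizes.

For your trophozoites, the probable concealment comes from rosetted red cells. Enrichment seems to solve that, but purified cells of rosetting lines can form large aggregates with each other and fail to bind. You might wrongly decide that yours ignores endothelium.

Choose the unpurified rings, which make contact before rosettes appear. Use 500 µL per well at 1% hematocrit, without heparin, overnight. The attachment is easily broken, so wash by gravity alone, with the slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes. This hasn't held in every lab, so verify it once against a short trophozoite incubation with the same wash.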